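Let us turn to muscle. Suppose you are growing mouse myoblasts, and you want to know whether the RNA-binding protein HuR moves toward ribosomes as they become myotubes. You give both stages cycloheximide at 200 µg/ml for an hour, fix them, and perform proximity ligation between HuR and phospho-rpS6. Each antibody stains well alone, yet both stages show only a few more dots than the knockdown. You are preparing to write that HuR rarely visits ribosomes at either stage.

That hour at 200 µg/ml is what would stop a specialist. You meant to freeze the scene, but a regulator that depends on active translation can leave while the ribosomes stay put. Such treatment can also induce eIF2α phosphorylation, which signals arrested initiation, although we don't know that this causes the loss. Would irreversible emetine save you? It can do the same thing.

So repeat both stages with vehicle and with 100 µg/ml cycloheximide for 15 minutes at 37 °C, fixing straight afterward. Keep your old treatment as a disruption control, beside a puromycin arm. Subtract knockdown background from every count, then divide treated by vehicle. Blot for phosphorylated and total eIF2α, and check HuR and both phosphorylated and total rpS6, since scarce epitopes also mean fewer dots.

You want a ratio near one with eIF2α phosphorylation unchanged. If you miss either, ease off the drug or leave it out. The evidence here is narrow, and muscle cells may differ, so let those controls decide before you conclude anything about HuR.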